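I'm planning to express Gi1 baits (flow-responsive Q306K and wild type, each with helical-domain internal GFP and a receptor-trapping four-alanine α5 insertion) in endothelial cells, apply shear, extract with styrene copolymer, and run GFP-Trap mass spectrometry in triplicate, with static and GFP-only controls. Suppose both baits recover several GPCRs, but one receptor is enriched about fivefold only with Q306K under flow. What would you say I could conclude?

I'd say you have a strong candidate for a flow-activated receptor that preferentially couples to Q306K, assuming the enrichment is consistent across replicates. The static comparison ties recruitment to shear, and GFP alone accounts for tag and bead binding. Could the trapping insertion be forcing the interaction? Well, both baits carry it, with or without flow, so it wouldn't by itself produce that selectivity. Wild type also recovers other GPCRs, so that bait is working. The copolymer captures small membrane patches, which makes this evidence of association, with direct flow sensing still to be established. I'd knock that receptor down next and see whether shear-induced G protein activation falls.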